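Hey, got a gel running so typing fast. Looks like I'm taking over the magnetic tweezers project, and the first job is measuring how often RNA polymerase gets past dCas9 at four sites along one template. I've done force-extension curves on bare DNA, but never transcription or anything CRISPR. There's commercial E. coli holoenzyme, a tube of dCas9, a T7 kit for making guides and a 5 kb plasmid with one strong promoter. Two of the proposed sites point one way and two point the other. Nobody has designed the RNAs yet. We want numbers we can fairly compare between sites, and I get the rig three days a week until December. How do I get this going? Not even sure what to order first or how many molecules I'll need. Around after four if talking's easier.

Order guide templates first, covering both orientations at each site plus a nontargeting control. Orientation strongly affects blocking, so it would confound your four-site comparison. Choose spacers that naturally start with G rather than adding Gs for T7. An unpaired 5′ tail can raise read-through from the PAM-distal side, probably by helping the guide peel off. Also get NTPs, streptavidin beads, antidigoxigenin, labelled handle reagents and RNase inhibitor.

Start with bulk single-round transcription, one guide at a time, and confirm saturating binding by gel shift. Meanwhile, get transcription working on the rig without dCas9. I'd tether through biotinylated polymerase, which you'd need to source, so that bead movement reports position.

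Keep force, NTPs and the waiting cutoff fixed, and score only polymerases that reach the site. About 100 encounters per guide gives ±10 percentage points at 95% confidence, so prioritise the four PAM-distal approaches if throughput is poor, as PAM-proximal read-through should be near zero.

Bring the plasmid map after four and we'll pick spacers.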